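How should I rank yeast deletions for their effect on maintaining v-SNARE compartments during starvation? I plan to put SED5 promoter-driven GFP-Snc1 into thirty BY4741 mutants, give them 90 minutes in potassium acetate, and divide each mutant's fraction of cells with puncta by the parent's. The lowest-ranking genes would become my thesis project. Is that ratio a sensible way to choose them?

Change the reporter before ranking anything. Weakly expressed GFP-Snc1 goes diffuse in nearly all acetate-starved cells, so even your parent would appear to lack the compartments, and you would be dividing by almost zero. Matched GFP-Snc2 remains bright on a few enlarged puncta.

Put one GFP on the N-terminus of Snc2, at its own locus under the same promoter, and confirm overlap with Drs2-3xmCherry in starved cells. Score foci in both channels, since losing Snc2 alone need not mean losing the compartment. Then choose your genes using the Snc2 ratio.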